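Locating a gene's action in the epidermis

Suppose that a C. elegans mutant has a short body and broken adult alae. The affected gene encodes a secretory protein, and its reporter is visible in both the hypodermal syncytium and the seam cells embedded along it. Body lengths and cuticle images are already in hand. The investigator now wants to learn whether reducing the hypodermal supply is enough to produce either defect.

Express sense and antisense gene fragments, separated by an intron, from dpy-7syn1. This variant lacks the native dpy-7 promoter's weak activity in dividing seam cells. Begin with RNAi transport intact and expect local knockdown, since assuming that touching tissues share silencing can greatly overestimate seam loss. Such a hairpin, apparently under this variant, can strongly suppress hypodermal GFP without visibly affecting seam GFP.

Support is only qualitative, and spread differs among laboratories. Before assigning either defect, therefore, target GFP in animals with both tissues labeled, and compare each tissue with non-carrier siblings at a fixed exposure.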